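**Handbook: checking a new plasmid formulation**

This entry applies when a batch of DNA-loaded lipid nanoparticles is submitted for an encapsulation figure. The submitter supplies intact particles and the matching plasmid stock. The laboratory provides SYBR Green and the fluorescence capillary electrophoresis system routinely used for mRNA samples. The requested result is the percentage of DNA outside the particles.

A quick run on mRNA settings can falsely show complete encapsulation, or count particles as free DNA. Unlike mRNA, free plasmid overlaps the stained particles under normal polarity with pressure.

1. Rinse the capillary (50 µm, 40 cm, 30 cm to detection) with dynamic neutral coating for one minute to suppress electroosmotic flow.
2. Load 25 mM Tris, pH 8.0, with 1:10,000 SYBR Green. Give samples 10% by volume of 1:100 dye so that DNA fluoresces (488 nm excitation, 520 nm emission).
3. Inject for 10 seconds at 1 psi, then **apply −10 kV and 0.6 psi forward pressure**. This reversal is the essential change, as it puts free plasmid well ahead of the particles.
4. Confirm the early peak and its recovery with plasmid spikes, because the procedure has had little validation.
5. Release total DNA from a second, unstained aliquot with 10–50% propanol for ten minutes, using enough to reach a plateau. Stain and run it.
6. Report 100 × free / total concentration from matrix-matched standards, corrected for dilution. Raw area shares mislead because enclosed DNA is shielded.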